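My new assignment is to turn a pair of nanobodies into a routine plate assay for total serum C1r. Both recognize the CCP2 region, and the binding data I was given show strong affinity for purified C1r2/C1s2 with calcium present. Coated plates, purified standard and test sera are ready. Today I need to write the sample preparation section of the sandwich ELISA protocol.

My instinct is to copy the binding buffer, but serum also brings C1q. Calcium would hold the whole C1 complex together, probably burying my epitopes. Nor will I rely on a predicted dissociation at 1:100, since detection can still fail there. I'll specify 5 mM EDTA in PBS, 0.05% Tween-20 and 0.5% BSA, with no calcium, for standards and for sera at 1:100 and beyond. That should free C1r. As the explanation is unproven, my first plate will also omit EDTA from duplicate serum and standard wells. Only serum should suffer.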